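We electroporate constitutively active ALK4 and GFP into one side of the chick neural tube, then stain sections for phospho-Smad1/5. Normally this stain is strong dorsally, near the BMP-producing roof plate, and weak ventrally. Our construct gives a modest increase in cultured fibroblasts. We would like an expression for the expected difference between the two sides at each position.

Simply adding the fibroblast response to the normal profile assumes that the receptors work independently. However, ALK4 and BMP receptors both use Activin type II receptors, whose supply you have not increased.

Let B(x) be the control signal at position x. On the electroporated side, suppose ALK4 ties up enough partner to remove a fraction q of that signal, while directly generating A(x). The antibody detects both sources, so:

Electroporated signal = (1 − q)B(x) + A(x).

Subtracting the control side gives:

Difference = A(x) − qB(x).

Ventrally, as in unstimulated fibroblasts, B is small and you mainly see A. Dorsally, B is large and the difference can turn negative. This is especially likely if ALK4's preferred substrates, Smad2 and Smad3, keep A small by outcompeting Smad1/5. Score the two regions separately, using GFP-positive cells only.

The model predicts that q shrinks with weaker expression or more partner. Co-electroporate the type II receptor, with a partner-only control, and look for dorsal recovery or overshoot. Either supports titration, but only indirectly, because extra partner may also increase A.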